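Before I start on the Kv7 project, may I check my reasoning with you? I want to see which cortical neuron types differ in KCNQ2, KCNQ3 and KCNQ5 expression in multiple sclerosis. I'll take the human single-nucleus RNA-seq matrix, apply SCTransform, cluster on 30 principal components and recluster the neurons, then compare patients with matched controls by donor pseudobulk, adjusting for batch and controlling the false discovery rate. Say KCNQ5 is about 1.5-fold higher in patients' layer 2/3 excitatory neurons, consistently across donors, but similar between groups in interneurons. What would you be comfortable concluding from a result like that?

I'm picturing what one of these neurons goes through. It lives for years in a diseased cortex, then presumably experiences the donor's final illness, hours without oxygen, freezing and homogenisation. Transcription fades as its energy runs out, and cold nuclear isolation gives it little chance to mount a new response. Could the final hours create the difference? They would have to differ systematically between groups and shift KCNQ5 by half in these neurons while leaving interneurons similar. With matched controls and consistency across donors, I think that's unlikely, though I'd check post-mortem interval and RNA quality.

At lysis, the neuron loses its cytoplasmic RNA, leaving me with nascent and not yet exported transcripts. KCNQ5 is a long gene, so intronic reads can make it look abundant relative to shorter genes. But I'm comparing the same gene in the same cell type, with the same loss in patients and controls, so that bias largely cancels. To mislead me, the disease would have to change processing or export enough to mimic a 1.5-fold rise. That's possible, but nothing here suggests it, and nuclear counts generally track cellular expression usefully. It mainly limits ranking the three genes against each other.

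I also remember that this neuron survived, and upper-layer neurons can be lost in multiple sclerosis. Simply having fewer won't raise normalised expression, though I'd glance at whether the mix of layer 2/3 subtypes has shifted.

Assuming the pseudobulk sums raw counts and the result passes your false discovery threshold, I'd comfortably conclude that nuclear KCNQ5 RNA is about 1.5-fold higher in layer 2/3 excitatory neurons in multiple sclerosis, with no detected change in interneurons. I'd test the disease-by-cell-type interaction before calling it specific. Your reasoning holds, and whether this means more Kv7 current or a compensatory response is a question for follow-up work.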